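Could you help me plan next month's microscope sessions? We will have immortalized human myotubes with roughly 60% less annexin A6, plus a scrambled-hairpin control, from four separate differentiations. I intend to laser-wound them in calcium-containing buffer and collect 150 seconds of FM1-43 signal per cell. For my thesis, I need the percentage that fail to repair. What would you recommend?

Add an attachment count one hour after wounding. Expect about half your traces to be undecidable, even though most wounded knockdown cells, and few controls, will detach by then. Dye alone could therefore shrink your effect. Not every lab gets this result, so verify it in your first session.

Use gridded dishes, log targets and uninjured neighbors in both groups, and keep vanished cells in your totals. Include a viability stain, since losing a cell doesn't prove it never resealed. If the traces are unclear and only wounding brings the extra loss, put loss and viability in your thesis alongside the dye calls, including the undetermined ones.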